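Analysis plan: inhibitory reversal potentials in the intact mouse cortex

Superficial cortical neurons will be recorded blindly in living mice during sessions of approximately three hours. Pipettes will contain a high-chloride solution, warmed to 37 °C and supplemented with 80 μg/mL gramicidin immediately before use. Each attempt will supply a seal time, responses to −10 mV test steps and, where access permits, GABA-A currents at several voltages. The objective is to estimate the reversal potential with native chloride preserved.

Eligibility will be decided at the rig, 10 minutes after gigaseal formation. Attempts with series resistance (Rs) still exceeding 100 MΩ will be ended, regardless of slow improvement. Acquisition may begin as soon as Rs is stable below that value.

The 30–60 minutes customary in slices will not be allowed. Under these conditions successful perforation takes about 10 minutes or less, and slower patches reportedly remain unusable. Each prolonged failure would take 20–50 minutes away from new cells.

Rs in MΩ will equal 10 divided by the transient amplitude in nA, averaging estimates from the observed peak and an exponential extrapolation to step onset. Voltages will be corrected offline only, as Vm = Vcommand − 0.9 × I × Rs. A sudden, persistent reversal shift toward 0 mV will count as rupture, but rapid perforation alone will not.

Because the time limit has not been formally tested, all early Rs trajectories will be plotted. Widespread failure will prompt fresh solution. Successes bunched near the limit will prompt longer observation of a few slow patches, with an extension only if these prove usable.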